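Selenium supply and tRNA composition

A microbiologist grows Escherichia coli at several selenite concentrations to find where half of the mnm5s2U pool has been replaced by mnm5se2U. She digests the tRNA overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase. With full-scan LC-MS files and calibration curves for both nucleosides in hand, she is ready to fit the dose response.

The midpoint depends on complete totals. Extensive digestion can release part of each modification as an unidentified product 154 Da heavier, while some remains in a dinucleotide with uridine. These shares need not cancel in a ratio, and neither faint dinucleotide peaks nor good nucleoside spike recovery excludes the heavier product.

Before fitting, search entire chromatograms for the protonated free, heavier and dinucleotide forms: m/z 304.096, about 458.1 and 610.121 for sulfur, and 352.041, about 506.0 and 658.066 for selenium. Initially allow ±0.2 around the approximate masses. Verify isotope patterns, modified-base fragments and absence from an enzyme-only blank.

Divide each area by its own response factor, sum within each modification, and calculate Se/(Se + S). Assuming equal responses makes this fraction semiquantitative.

Evidence for the product is qualitative and from one laboratory, so no fixed correction applies. Check that totals hold steady across enzyme doses and digestion times. Negligible extra forms permit ordinary calibration. If they are substantial and cannot be calibrated, validate another digestion before quoting a midpoint.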